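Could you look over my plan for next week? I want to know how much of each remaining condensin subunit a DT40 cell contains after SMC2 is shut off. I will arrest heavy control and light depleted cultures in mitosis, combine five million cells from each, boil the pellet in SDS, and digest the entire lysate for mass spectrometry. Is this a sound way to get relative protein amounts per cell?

Yes, it is. Pooling by cell count causes trouble when mitotic chromosomes are subsequently purified from SMC2-depleted DT40 cells. Those chromosomes then look falsely short of histones, and the comparison calls for separate isolations matched by DNA.

You are digesting the whole lysate, so there is no chromosome purification, and the cell is the very unit you want to compare. Count both cultures carefully, confirm heavy label incorporation, and read each subunit's light/heavy ratio as its relative amount per cell. Go ahead and mix equal cell numbers.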